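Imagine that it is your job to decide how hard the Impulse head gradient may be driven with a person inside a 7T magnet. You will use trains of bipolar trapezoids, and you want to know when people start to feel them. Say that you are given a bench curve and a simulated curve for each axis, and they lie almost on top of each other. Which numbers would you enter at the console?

For y and z, those curves are a fair rough guide. For x, left to right, both are much too high. In the scanner, people feel it in the nose and forehead at around 60% of the bench amplitude when the rise time is 300 µs. So measure x there. Choose volunteers covering the ages you will scan, confirm the deepest head position on images, and step up to first sensation. Those data give you your limit. And when you need more performance, give up a little lower-brain resolution and slide the head 2 cm footward for about 40 mT/m.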